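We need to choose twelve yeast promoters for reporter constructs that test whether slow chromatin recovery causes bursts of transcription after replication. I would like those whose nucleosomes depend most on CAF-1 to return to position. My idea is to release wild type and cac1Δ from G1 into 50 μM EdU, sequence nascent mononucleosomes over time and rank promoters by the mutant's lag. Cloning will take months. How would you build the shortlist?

Your ranking depends most on how you mark new DNA. In cac1Δ, that EdU exposure can switch on the checkpoint and seriously disrupt S phase, although wild type copes. You could spend months cloning promoters selected for their response to replication stress. Extending the mutant series would leave that problem intact. The sensitivity is documented only qualitatively, so check DNA content and Rad53 phosphorylation with and without EdU.

Generate the ranking data by density transfer in both genotypes.

1. Culture at 30°C on ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until all DNA is heavy.
2. Add alpha factor for 90 minutes. Filter, wash and continue the arrest for 60 minutes in ordinary rich medium.
3. Wash into light medium at 23°C, omitting EdU. Start fixing near 33 minutes, continue about every five until 60, and finish at 80, adapting to your replication timing.
4. Treat with MNase and purify the DNA. Load it into 1.4 g CsCl per gram of Tris-EDTA.
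5. Run a vertical rotor for 50 hours at 65,000 rpm, 18 hours at 50,000 and 3.5 hours at 28,000.
6. Draw about 20 fractions. Dialyse and sequence each digest's heavy-light DNA, which has replicated, and heavy-heavy DNA, which has not.

Before ranking, confirm that early heavy-light coverage centres on origins and broadens alike in both strains. Origins fire stochastically, so estimate DNA age from the one-sided distance around isolated origins holding half the reads, divided by about 1.6 kb/min.

Measure promoter-aligned peak displacement between fractions, supporting spacing changes with dinucleosome lengths. Shortlist well-covered promoters where displacement reproducibly lasts longer in the mutant at comparable DNA ages.

Enrichment will be around sixfold, against twentyfold with EdU. Your youngest DNA will be about five minutes old, when wild-type recovery is largely complete, so rank by lingering defects and avoid fitting wild-type half-times.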